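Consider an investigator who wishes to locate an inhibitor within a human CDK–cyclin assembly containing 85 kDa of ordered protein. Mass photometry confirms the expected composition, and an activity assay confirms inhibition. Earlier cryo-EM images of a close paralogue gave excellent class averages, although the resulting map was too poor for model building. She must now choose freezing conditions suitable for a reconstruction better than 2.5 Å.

A particle image supplies only one plane of Fourier space, so a reconstruction needs many different views. Small CDK–cyclin assemblies may present essentially one, giving excellent averages but a streaked map, as probably happened with the paralogue. Optimising ice thickness may leave this unchanged, while stage tilt fills only part of the gap.

The correction is best made before vitrification. Mix the inhibitor-bound complex, at about 0.4 mg/mL, with 200 µM of the lysine-rich, 21-residue additive peptide resembling cyclin B1's amino terminus. Work on ice, then freeze on holey gold alongside a peptide-free control. Refine at least 500 movies from each in 3D, and compare their viewing angles and directional resolution. Begin full collection only when coverage is broad and streaking is absent. Resolution near 2.3 Å may then be attainable with tens of thousands of movies.

Inspect substrate grooves for bound additive before interpreting the map. The peptide may compete for the air–water interface, but that mechanism is unproven, and limited experience makes the control essential.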